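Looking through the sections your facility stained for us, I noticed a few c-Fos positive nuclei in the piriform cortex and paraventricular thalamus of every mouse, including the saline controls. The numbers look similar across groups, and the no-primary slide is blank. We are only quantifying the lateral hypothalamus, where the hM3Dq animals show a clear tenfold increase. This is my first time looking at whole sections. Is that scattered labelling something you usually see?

Yes, that is normal basal expression. Piriform cortex responds to everyday odours, and the paraventricular thalamus is active with arousal and handling, so both usually contain some c-Fos, even after saline. Similar numbers across groups and a blank no-primary slide fit with that.

It also gives you a handy internal positive control, showing that the stain worked in the saline animals and their low hypothalamic counts are real. Carry on with your lateral hypothalamus counts, using the same boundaries and threshold for every mouse.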